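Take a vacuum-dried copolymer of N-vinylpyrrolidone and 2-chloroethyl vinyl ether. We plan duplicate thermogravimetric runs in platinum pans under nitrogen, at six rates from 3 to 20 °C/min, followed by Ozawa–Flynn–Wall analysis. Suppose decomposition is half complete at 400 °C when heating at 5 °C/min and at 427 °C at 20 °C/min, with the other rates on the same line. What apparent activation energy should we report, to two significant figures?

I need the slope of ln(heating rate) against 1/T at fixed conversion, which Ozawa–Flynn–Wall equates to −1.052E/R. The temperatures are 673.15 and 700.15 K, so their reciprocals differ by 5.73 × 10⁻⁵ K⁻¹. Dividing ln 4 by this gives about 24,200 K, and multiplying by R/1.052 gives 191 kJ/mol. E/RT is about 33, comfortably within the range of the underlying approximation.

Could water distort the conversion scale? Pyrrolidone units take up moisture even after vacuum drying, but it leaves far below 400 °C. Measuring conversion from the dry plateau removes it, and a small, consistent offset would barely change the spacing between curves.

I also wonder whether the chloroethyl groups lose HCl or other fragments before the backbone breaks down. They may, and the activation energy could then vary with conversion. However, a substantial change in the controlling process across these heating rates would tend to bend the plot, and all six lie on one line. An apparent value at one conversion does not require a single elementary reaction anyway.

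I would report about 190 kJ/mol, specified as the apparent activation energy at 50% conversion under nitrogen.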